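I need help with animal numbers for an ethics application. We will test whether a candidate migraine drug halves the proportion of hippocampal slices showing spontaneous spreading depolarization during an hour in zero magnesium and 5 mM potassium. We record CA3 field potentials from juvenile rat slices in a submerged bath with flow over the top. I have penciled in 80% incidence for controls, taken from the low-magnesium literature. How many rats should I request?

Fix the control rate first. Submerged rat slices, even juvenile ones, give almost no spontaneous spreading depolarization, leaving your drug nothing to halve. About three quarters give seizure-like events instead.

Request mice and superfuse both slice faces, which makes 80% plausible. With your present flow, even mice would give only about 20%. Detecting 80% versus 40%, with 80% power at a two-sided 5% level, takes roughly 25–30 independent slices per arm. Increase that for clustering by animal, then divide by usable slices per mouse. Pilot the baseline, since these rates come from one laboratory.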